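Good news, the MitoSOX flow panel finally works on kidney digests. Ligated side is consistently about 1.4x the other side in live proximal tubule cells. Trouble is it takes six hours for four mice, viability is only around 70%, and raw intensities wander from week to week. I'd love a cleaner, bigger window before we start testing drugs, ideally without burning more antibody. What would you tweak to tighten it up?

I'd shorten and soften the digest first. Preparation stress raises MitoSOX in the control side and compresses your window, while the most damaged ligated cells die and drop out. Try 15 to 20 minutes at 37°C with your current enzyme plus DNase, triturate gently with wide bore tips, and quench cold. Process two mice at a time, keeping each kidney pair together, so that cells spend less time waiting.

Check your baseline too. The other kidney takes on extra filtration and shares circulating injury signals, so its mitochondria can also change, and comparing sides cancels anything shared. Run a few time-matched, sham-operated mice alongside. This may or may not widen your window, since contralateral MitoSOX could sit above or below sham.

Next, titrate MitoSOX at 0.5, 1, 2.5 and 5 µM, which needs no antibody. Lower doses often separate better because excess dye disturbs mitochondria and stains nuclei. Fix the loading at about a million cells per mL for 15 to 20 minutes at 37°C, and stagger tubes so that each waits the same time before acquisition. Count carefully, since ligated kidneys yield differently and dye per cell matters. To save antibody, stain half as many cells in half the volume at the same concentration.

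For the weekly drift, use fresh dye from single use aliquots and set the detectors to the same bead targets each run. Report each side's median fluorescence relative to that session's shams after subtracting each kidney's own background without MitoSOX, because tubules are very autofluorescent and injury changes that. Don't rely on the ligated to contralateral ratio alone, as a systemic drug could lower both sides and leave it unchanged.

Include a tube treated with about 10 µM antimycin A. If it shifts severalfold while your ligated cells stay at 1.4x against shams too, that may simply be the size of the biology, and a consistent 1.4x is usable. If it barely moves, revisit loading and cell health. MitoSOX uptake depends on membrane potential, so check promising drugs with TMRM in a separate tube, or a depolarizing compound could pass for an antioxidant.

Give this one or two pilot runs, then lock the protocol. Size the drug study to detect partial rescue, such as 1.4 falling to 1.2, and put sham, vehicle and treated mice in every session.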